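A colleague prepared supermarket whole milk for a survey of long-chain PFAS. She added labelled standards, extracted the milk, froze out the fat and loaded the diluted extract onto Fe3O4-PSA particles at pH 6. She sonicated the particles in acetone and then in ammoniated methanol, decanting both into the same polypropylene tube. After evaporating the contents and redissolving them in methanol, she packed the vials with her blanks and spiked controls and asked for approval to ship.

The shipment can go ahead. The thing to check with this sorbent is what happened to the acetone. Amine-coated magnetite can release long-chain PFAS into organic solvent without any base, so someone who discards the acetone and submits only the later ammoniated methanol risks a falsely low result.

Here, both liquids went into one tube. Whatever the acetone released is in the submitted extract, along with anything the ammonia removed afterwards. How the analytes divided between the solvents makes no difference to her total, and there is no missing fraction to retrieve. She also removed the fat before loading, which is the right stage for it.

Nothing needs repeating. She should use the usual polypropylene vials without PTFE liners and have the laboratory quantify against the labelled standards. The batch can then be judged in the ordinary way, by clean blanks, corrected recoveries of 70–120% and relative standard deviations below 20%. If it passes, she can report the concentrations as they stand.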